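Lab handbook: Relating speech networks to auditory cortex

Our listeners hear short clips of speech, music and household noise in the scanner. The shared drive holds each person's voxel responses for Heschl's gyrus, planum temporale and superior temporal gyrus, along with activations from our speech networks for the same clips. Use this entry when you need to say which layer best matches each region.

1. Assign layers by both cross-validated ridge regression and representational similarity analysis (RSA). Regression can ignore features the brain lacks, whereas RSA penalizes them.
2. Correlate each metric's best-layer depths between listener halves, across network-region pairs, to measure its reliability.
3. Correlate depths between metrics. Agreement far below high reliabilities reveals metric dependence, which bootstrapping one metric cannot detect.
4. Claim only what both support, even if that is just the regions' order. A layer can replicate almost perfectly across listeners and still move substantially when the metric changes.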